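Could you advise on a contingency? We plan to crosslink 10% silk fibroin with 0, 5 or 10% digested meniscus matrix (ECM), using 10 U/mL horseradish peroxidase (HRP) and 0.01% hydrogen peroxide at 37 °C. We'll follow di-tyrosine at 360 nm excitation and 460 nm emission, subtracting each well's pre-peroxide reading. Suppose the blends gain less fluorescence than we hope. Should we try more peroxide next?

Before changing the dose, notice that you are subtracting a starting value from a material that the treatment itself may alter. A detector adds up everything at its wavelength, so a shrinking background cancels part of a real gain. Bacteria in coloured wood extract show this: they can pale the liquid as they cloud it, and so appear not to grow.

Your ECM is the coloured liquid. It fluoresces in the di-tyrosine channel, and any of that glow lost during the reaction comes off your result. You could blame the ECM for hindering crosslinking when it isn't.

Meniscus ECM does fade, for about ten minutes after HRP and peroxide are added, possibly through oxidative damage. More peroxide deepens the dip, and neither your starting reading nor a no-peroxide control captures it. So first run silk alone and ECM alone, at both concentrations, with both reagents. Read before adding peroxide, just afterward and at least every five minutes. Zero the ECM-only curves at their lowest point, and report the drop separately. Keep the starting baseline for silk and blends, then plot each blend beside the sum of its components, which it may not equal. If adding the drop to a blend's plateau would change your conclusion, treat that difference as unresolved.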